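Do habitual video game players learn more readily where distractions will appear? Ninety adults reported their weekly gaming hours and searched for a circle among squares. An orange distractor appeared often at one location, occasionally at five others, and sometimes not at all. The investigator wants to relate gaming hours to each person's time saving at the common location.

Such savings arise when learning removes a fraction p of a distractor's cost. That cost is C = rare-location RT − absent RT, so the saving is S = rare-location RT − frequent-location RT = pC. Even with identical p, anything related to C can therefore correlate with S. Hence, correlate S with gaming while partialling out C, estimating the two from separate rare-location trials. Because a few extreme people can make S look dependable, also recompute its split-half reliability and the correlations without bivariate outliers. Credit learning only if the association survives both checks.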